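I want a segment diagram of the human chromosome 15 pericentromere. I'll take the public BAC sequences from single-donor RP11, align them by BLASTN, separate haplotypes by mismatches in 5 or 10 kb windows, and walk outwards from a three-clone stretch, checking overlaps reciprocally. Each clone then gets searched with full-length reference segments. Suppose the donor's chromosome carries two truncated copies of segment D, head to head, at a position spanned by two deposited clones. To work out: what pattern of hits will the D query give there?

The D query should give two adjacent partial hits in each clone, one on the plus strand and one on the minus strand. Each covers only the portion of D retained in that copy, possibly split by small gaps or masked repeats. Taking the head as the 5′ end, query coordinates fall towards the junction and rise beyond it, making a V on a dot plot with the clone along the horizontal axis. Sequence retained in both copies is hit twice, and unequal truncations give unequal arms.

A rearrangement during cloning could mimic this pattern in a single BAC. Here, though, two clones span the position, and independent inserts would have to acquire the same breakpoints to give the same false junction, which is very unlikely. A rearrangement in either alone would appear as a disagreement in the reciprocal overlap check.

The straightforward reading holds. Both clones should show the same inverted pair with the same spacing, so draw two truncated D arrows in opposite orientations, 5′ ends adjoining, on that haplotype.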